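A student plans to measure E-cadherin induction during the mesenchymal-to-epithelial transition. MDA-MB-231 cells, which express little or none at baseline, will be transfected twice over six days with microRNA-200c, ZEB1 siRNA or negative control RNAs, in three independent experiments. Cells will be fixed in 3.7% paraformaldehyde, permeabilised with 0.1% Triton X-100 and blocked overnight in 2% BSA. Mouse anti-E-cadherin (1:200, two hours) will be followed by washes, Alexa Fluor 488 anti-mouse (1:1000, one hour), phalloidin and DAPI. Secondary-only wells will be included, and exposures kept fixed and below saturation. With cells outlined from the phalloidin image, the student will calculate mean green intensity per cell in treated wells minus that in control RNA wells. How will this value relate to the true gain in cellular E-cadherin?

I start with what the subtraction removes. Autofluorescence, camera offset and nonspecific antibody binding occur in both treated and control RNA wells. Because the controls express almost no E-cadherin, they make a good blank, and fixed, unsaturated exposures keep the signal roughly proportional to bound antibody.

I do wonder about nuclear staining, since a primary antibody can cross-react with something there, and secondary-only wells wouldn't reveal it. But the control RNA wells receive the same primary, so a steady cross-reaction subtracts out. To mislead, the off-target protein would have to change with both microRNA-200c and ZEB1 knockdown by an amount comparable to the E-cadherin induction. I have no reason to expect that, whereas releasing E-cadherin from ZEB1 repression is exactly what these treatments do. Nuclear signal of similar strength in all the primary-stained wells would not worry me.

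Then I think about shape, because these cells should go from spindly to more cobblestone-like. If the measurement is an average over pixels, the same amount of protein looks brighter in a smaller footprint, and tight outlines can clip junctional staining. That could shift the size of the estimate, perhaps by tens of percent as a rough guess, but it is unlikely to create or erase an induction from near zero. The phalloidin outlines already provide cell area, so background-corrected integrated intensity is easy to obtain when the amount per cell matters. Fixing before mild permeabilisation should also retain both junctional and internal protein.

I expect a positive value that tracks the true average gain in E-cadherin reasonably well, in arbitrary fluorescence units. The plan is sound, with outlines drawn to include the cell borders. The student should report the difference as planned, since a fold change over a near-zero baseline would be unstable.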